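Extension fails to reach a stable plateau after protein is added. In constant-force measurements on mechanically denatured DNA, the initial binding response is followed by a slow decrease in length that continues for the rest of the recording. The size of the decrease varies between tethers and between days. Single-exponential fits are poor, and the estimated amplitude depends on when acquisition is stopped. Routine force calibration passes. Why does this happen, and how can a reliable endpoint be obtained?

The likeliest cause is complementary DNA left on the tether. Mechanical denaturation often leaves partly peeled strands attached, and duplex is shorter than ssDNA between about 6 pN and overstretching, so gradual re-pairing shortens the tether. Differences in nicks and melting would explain the variability.

The quickest test is a full-length recording in the exact protein buffer, without protein, at the same force. Consider the causes in this order:

1. Reannealing is indicated by shortening in that control together with a returning overstretching plateau near 65 pN. Check after protein exposure too, since some proteins promote annealing. Use a construct attached through both ends of one strand, melt it in about 10 mM Tris without added salt or magnesium, and hold it above the plateau for 10 to 30 seconds under gentle flow. Accept only tethers whose stretch and release curves match ssDNA. If stripping remains incomplete, remove the second strand with exonuclease or alkali.

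2. Your protein may couple the slack strand to the taut one, so that they share the load and stretch less, even above the plateau. Complete coupling shortens the tether by x(F) − x(F/2) on the bare ssDNA curve, about 0.05 nm/nt at 80 pN, and partial coupling by less. Remove the second strand and repeat at the same force before interpreting any amplitude as compaction.

3. Drift can occur despite a correct calibration, because the clamp converts a wandering force zero into a length change. Break the tether after each run and recheck zero. If it has moved, allow a longer warm-up and record without flow.

4. Slow protein-driven compaction is likely if the decrease persists on verified ssDNA and requires protein. Lower the concentration, spin out aggregates and try 15 to 20 pN to suppress looping. Passivate and preflush the lines so that the concentration stays steady.

For the endpoint, record for at least five time constants of the binding phase and use a preset criterion, such as a slope indistinguishable from the control. If a real slow phase remains, fit an exponential plus a linear term and report the fast amplitude and slow slope separately. That amplitude is reliable if it barely changes when you refit without the last third of the recording.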